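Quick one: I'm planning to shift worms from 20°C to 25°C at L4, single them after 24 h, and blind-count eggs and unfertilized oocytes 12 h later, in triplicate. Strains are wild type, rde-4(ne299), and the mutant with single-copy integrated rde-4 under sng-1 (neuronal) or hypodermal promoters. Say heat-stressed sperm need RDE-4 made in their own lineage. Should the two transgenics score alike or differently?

They should score alike, and both should look like rde-4(ne299), with more unfertilized oocytes and fewer eggs than wild type. Sperm come from the germline, and neither promoter is meant to supply RDE-4 there. On your premise, restoring it in neurons or hypodermis leaves the sperm just as deficient.

Leaky germline expression could separate the lines, but one insertion would have to make enough RDE-4 in developing sperm to restore function. With single copies under somatic promoters, I wouldn't expect that. Your timing suits the question too, since hermaphrodites make sperm around late L4, so the shift exposes that process to heat. Expect no rescue from either transgene.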